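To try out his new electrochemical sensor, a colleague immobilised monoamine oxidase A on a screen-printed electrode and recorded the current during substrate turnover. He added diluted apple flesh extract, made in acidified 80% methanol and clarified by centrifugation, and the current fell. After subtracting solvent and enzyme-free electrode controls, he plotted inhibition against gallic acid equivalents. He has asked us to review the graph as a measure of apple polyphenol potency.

As drawn, the graph may credit polyphenols with inhibition caused partly by protein. Thaumatin-like protein can remain in clarified apple extracts, and the isolated protein fraction inhibits monoamine oxidase A. His controls address solvent effects and stray currents, but cannot tell two real inhibitors apart.

He should first examine extract from 20–35 mg of flesh on a reducing 15% SDS gel, looking for a Coomassie band at about 33 kDa. The decisive step is then to split the extract on Superdex 75 under non-denaturing conditions. Protein comes off around 0.6 column volumes, while polyphenols trail well beyond one. Ultrafiltration is an alternative if he verifies both protein removal and phenolic recovery.

Once the polyphenol pools show no band, he should remeasure their gallic acid equivalents and test pools, protein and crude extract on fresh electrodes with matched blanks. The pool curves should replace his graph. Evidence for the protein effect covers just one cultivar, and immobilisation could alter its size, so he needs to measure it directly.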